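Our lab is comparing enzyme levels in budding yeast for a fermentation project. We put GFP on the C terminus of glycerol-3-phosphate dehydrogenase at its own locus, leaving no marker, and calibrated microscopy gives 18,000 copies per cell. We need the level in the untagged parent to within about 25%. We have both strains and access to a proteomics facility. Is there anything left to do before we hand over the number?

Measure how much of the enzyme the tagged strain contains relative to its parent. A fusion can make a protein scarcer despite its native promoter, and even perfect optical calibration only counts what remains.

Grow about four replicates of each strain under matched conditions and submit whole-cell lysates for mass spectrometry. Use peptides common to both forms of the enzyme, normalized to the bulk proteome. Avoid normalizing to a binding partner, which may drop along with it. Call the tagged-to-parent ratio r, and report 18,000 / r with the uncertainty from both measurements. Check by western blot that free GFP is not adding to the count.

You may see people double such counts. That is a tentative default for C-terminal mNeonGreen-3xFLAG in Synechococcus elongatus, where losing about half is the working expectation, and it does not transfer to your system. Most yeast proteins are not markedly lowered by tagging, so your ratio may well be near one. A minority are, however, and your tolerance is too tight to guess.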